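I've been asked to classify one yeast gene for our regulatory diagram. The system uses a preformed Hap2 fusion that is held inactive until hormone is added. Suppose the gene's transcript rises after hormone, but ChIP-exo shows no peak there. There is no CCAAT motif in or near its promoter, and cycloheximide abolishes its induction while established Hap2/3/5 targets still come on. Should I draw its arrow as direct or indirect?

I'd distrust an absent peak at a dependent gene with a proximal motif, since ChIP-exo can overlook about a third of occupied Hap2/3/5 sites. That would send me to other ChIP datasets before deciding.

Here, though, there is no CCAAT motif for the complex to occupy unnoticed. Induction also needs new protein synthesis, whereas the established targets respond without it, which points to an intermediate that must be made first. Sequence, inhibitor and binding map all agree, so extra binding experiments aren't warranted. I'll draw the arrow as indirect.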